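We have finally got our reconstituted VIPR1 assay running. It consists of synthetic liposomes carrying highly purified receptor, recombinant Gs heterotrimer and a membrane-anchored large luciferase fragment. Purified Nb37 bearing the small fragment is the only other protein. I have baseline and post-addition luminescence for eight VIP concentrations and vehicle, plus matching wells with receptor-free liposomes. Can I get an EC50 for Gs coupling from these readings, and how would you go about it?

Yes, you can fit the data you already have. The concern with Nb37 arises in cells, where VIPR1 also activates Gq/11 and adds a brief, early signal at the plasma membrane. That is why cellular measurements call for the Gq/11 inhibitor YM-254890. Gs is the only G protein in your liposomes, so there is no reason to add an inhibitor arm.

Start by expressing each well as a ratio to its own average baseline. Subtract the mean vehicle ratio at the corresponding time to remove drift, and confirm that VIP does not raise the signal from receptor-free liposomes.

Next, inspect the time courses and choose one integration window for all eight concentrations. You can include the earliest response. Plot the areas against log VIP concentration and fit a four-parameter logistic curve, checking that your concentrations define both plateaus.

Report the midpoint as the EC50 for Gs coupling in this preparation, and use independent liposome batches to estimate its uncertainty. Include the receptor and Gs amounts, since apparent potency can depend on them.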